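How far back should my protocols start? Two things I've been reading make me think that they start too late.

Worm researchers often rear animals at 24°C to keep reporter genes active. That convenience nearly abolishes the large granules that heat shock later produces in the gonad core of worms reared at 20°C. It might be acclimation, but the mechanism is unknown.

Microbiologists save a passage by moving Bordetella directly from blood agar into defined broth. One oxidase mutant then fails to grow, though it manages well after a stop on the solidified broth medium. This has no explanation either.

In both, a sensible preparatory choice changes the later result.

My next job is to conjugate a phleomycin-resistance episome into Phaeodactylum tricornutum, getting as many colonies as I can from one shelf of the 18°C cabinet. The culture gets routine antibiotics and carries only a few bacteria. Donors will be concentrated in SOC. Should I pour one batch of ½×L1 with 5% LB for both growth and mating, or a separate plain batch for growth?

I've been treating the growth stage purely as a source of material. But whatever state it induces goes with the cells into the next step. My growth agar lines up with the worms' incubator and the blood agar, and my colony count with their granules and turbidity. The Bordetella story tempts me to say that diatoms must get used to the mating medium, but a shared pattern can't establish that. What is known, from limited work on one strain, is that plain plates give fewer cells and less productive ones. I'd lose twice over and probably blame the shelf space.

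One batch, then. Growth with 5% LB about doubles both harvest and exconjugants per cell, possibly by altering physiology, and a low bacterial load doesn't prevent it. I'll autoclave 10 g agar in 450 mL water and add 500 mL sterile L1 and 50 mL LB at 50°C. After four days of lit growth, I'll check for bacterial overgrowth and resuspend at 5 × 10⁸ cells/mL.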